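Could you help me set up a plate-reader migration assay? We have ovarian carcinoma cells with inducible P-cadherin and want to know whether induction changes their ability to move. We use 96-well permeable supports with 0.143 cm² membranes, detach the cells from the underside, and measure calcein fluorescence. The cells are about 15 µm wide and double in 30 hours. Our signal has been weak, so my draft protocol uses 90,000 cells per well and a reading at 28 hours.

The main change I would make is to use about 9,000 cells per well and read early, keeping 90,000 as a parallel condition. P-cadherin may make crowded cells hold one another above the membrane. Your reader would report that as poor migration even if induction made each cell faster.

1. Scale by area. Coverage equals cell number × footprint ÷ membrane area. With a footprint of about 1.8 × 10⁻⁶ cm², 90,000 cells fill your membrane before spreading. Using 9,000 covers about a tenth, equivalent to 20,000 in a 24-well insert.
2. Pilot induced and uninduced cells at both densities, starting from single-cell suspensions. Try separate plates at 4, 8 and 16 hours, all below your doubling time.
3. Examine the upper surfaces under a microscope before harvesting, because the reader cannot show clumps. Take the earliest time with measurable migration at which both sparse groups remain mostly single cells.
4. If fluorescence is too close to background, swab, fix and stain the membranes and count their entire undersides. Add replicate wells before raising cell number or time.
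5. Convert background-corrected fluorescence to cell number with a standard curve for each group. Calculate induced ÷ uninduced for every density and time, and compare densities only at matched times.
6. If the ratios agree, crowding is unlikely to explain the effect. If they differ or fall on opposite sides of one, report them separately and take the sparse ratio as the better measure of individual motility.
7. Check adhesion by shaking single cells from each group in a nonadhesive dish at about 80 rpm for 15 minutes. Count clusters of more than ten cells.

Evidence for reversal is limited, adhesion is its likely but unproven cause, and the density where it begins is unknown. Your paired densities will show whether it matters here. If you later study collective migration, sparse wells will not suit that question.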